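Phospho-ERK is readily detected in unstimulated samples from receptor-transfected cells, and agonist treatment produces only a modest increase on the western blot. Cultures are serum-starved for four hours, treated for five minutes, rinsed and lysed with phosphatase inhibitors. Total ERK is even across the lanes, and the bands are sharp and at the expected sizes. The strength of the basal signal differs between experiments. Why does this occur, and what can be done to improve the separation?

The likeliest cause is agonist-independent signaling from overexpressed receptor, which would vary with transfection efficiency. Incomplete starvation and handling are next, since residual serum, medium changes and temperature shifts all activate ERK.

To separate these, compare empty-vector and receptor-transfected cells, each untouched, vehicle-treated and agonist-treated.

- If the baseline is high only with receptor, try a half, a quarter and a tenth as much plasmid, keeping total DNA constant. Suppression by an inverse agonist or receptor kinase inhibitor supports the receptor as the source. A low-expressing stable or inducible line is the fallback. If your cells make the receptor's ligand, they may be stimulating themselves, so check whether a neutral antagonist or ligand depletion lowers the baseline.
- If untouched vector cells are also high, wash twice and starve overnight in 0.1% BSA, or 0.1 to 0.5% serum if they struggle. Keep confluence consistent at 70 to 80%.
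- If vehicle raises the signal, handling is responsible. Add agonist gently as a warm 10-fold stock without changing the medium. To stop, place on ice, aspirate and lyse immediately without rinsing.

You may also be missing the peak, so test 2, 5, 10 and 20 minutes at a saturating dose. Include 100 nM PMA for ten minutes to show how much headroom remains. Quantify phospho-ERK against total ERK on unsaturated exposures, loading about 5 to 10 µg, because saturated bands can make good induction look modest.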